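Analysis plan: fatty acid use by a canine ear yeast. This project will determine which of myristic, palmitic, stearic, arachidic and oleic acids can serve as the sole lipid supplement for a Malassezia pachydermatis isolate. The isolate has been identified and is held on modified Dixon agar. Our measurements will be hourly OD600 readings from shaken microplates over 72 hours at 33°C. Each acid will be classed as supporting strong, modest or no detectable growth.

Classification will use only wells containing 1 mM fatty acid in 1% Tergitol NP-40. The customary Saccharomyces carrier, Brij-58, leaves starved Malassezia unable to grow even on palmitic or oleic acid, so it would put usable acids in the negative class. This failure is less thoroughly documented for M. pachydermatis than for M. furfur. A pilot will therefore test each carrier with and without palmitic acid.

Inocula will be collected without Tween and starved for three days in lipid-free, detergent-free minimal medium, because residual lipid could be scored as modest growth.

At each time point, corrected OD will equal culture OD minus the cell-free OD for that supplement. We will compare its rise with the rise in Tergitol-only cultures, which should remain clear. Microscopy must confirm cells in positive wells, since saturated chains of 16 or more carbons can aggregate.

Starved cells must also resume growth in Dixon medium in about a day. If they recover but palmitic acid fails, scoring will stop while we check the carrier. Remaining negatives will be reported as applying to the free acid only.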